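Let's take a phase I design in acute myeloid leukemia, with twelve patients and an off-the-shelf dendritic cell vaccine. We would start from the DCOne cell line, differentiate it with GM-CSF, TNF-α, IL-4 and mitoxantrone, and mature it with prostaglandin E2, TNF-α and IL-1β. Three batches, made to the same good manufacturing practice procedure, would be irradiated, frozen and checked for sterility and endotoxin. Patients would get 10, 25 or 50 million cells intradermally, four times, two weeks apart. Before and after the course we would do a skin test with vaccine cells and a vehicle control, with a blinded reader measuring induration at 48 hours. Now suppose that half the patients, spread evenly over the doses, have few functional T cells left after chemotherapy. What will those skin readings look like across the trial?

Induration at 48 hours is a delayed-type hypersensitivity response. T cells recognise antigen at the injection site and release cytokines that recruit macrophages and cause local swelling and fibrin deposition. The vaccine supplies leukemia antigens and foreign HLA, but the patient must supply the T cells.

We might wonder whether differences among our three batches could shape the readings instead. For that, one batch would have to be nearly inactive, or much more potent than the others. All come from one cell line through one procedure, and all carry the same foreign HLA, which is a strong stimulus. Ordinary variation in maturity might shift a reading somewhat, but it would be small beside the difference between having and lacking responsive T cells.

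We should therefore see the trial divide into two broad groups. Before vaccination, most readings will be small, although some patients with working T cells may already react to the foreign HLA, particularly after transfusions or pregnancy. After the course, the six or so with functional T cells should mostly show clearly larger induration. The depleted patients should show little or no increase, perhaps only transient redness. Vehicle sites should stay essentially flat throughout.

With about two depleted patients among the four at each dose, we will find weak and strong readings at 10, 25 and 50 million cells alike. The pooled increase will be diluted, any dose trend will be hard to see, and the readings will mainly follow each patient's T cell competence.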